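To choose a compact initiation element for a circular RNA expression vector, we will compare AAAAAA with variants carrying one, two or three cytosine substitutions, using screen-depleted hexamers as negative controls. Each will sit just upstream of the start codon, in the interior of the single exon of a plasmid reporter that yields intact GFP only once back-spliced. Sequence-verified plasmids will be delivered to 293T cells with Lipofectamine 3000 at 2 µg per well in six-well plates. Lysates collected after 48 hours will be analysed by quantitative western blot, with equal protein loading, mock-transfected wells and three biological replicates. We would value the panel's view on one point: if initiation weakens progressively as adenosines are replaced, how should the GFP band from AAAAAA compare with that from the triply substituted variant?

Let's follow the message from plasmid to band. We transcribe a precursor, and only part of it back-splices. Could our hexamers change that fraction? Exonic sequences can influence splicing, but we are changing at most three bases in the exon's interior, with the splice sites and flanking introns identical. To reverse the ranking, the cytosines would have to increase circle yield by more than they reduce initiation. A modest shift is possible, but we have no particular reason to expect one that large. Junction RT-qPCR would check it.

The RNA left linear normally cannot encode intact GFP. Trans-splicing or transcription around the plasmid could make some linear product that does, but shared background would mainly compress the differences, and our depleted hexamers show us that floor. From initiation onwards, every construct makes the same protein, so turnover, extraction and antibody detection should match.

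If initiation weakens as adenosines are replaced, we should therefore see a clearly stronger GFP band from AAAAAA than from the triply substituted variant. The single and double substitutions should fall in between, with the triple closest to the depleted controls and no GFP band in mock wells.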